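Anyone growing melanoma cells might suppose that a batch that passes a viability test is fit to form tumours. But the mouse line B16F10 does worse after a spell of overcrowding, even with nearly every cell alive, probably because the cells have become more mature and slower to divide.

Physiologists can be caught out too. The hormone angiotensin II turns down a fat-handling gene in cultured rat visceral fat, but seems inactive if the donor was fasted, probably because a relay protein is scarce. Both materials carry yesterday's conditions into today's experiment.

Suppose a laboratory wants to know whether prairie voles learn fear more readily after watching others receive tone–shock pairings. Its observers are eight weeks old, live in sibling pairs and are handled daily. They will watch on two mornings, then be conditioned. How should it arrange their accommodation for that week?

Accommodation is to these voles what crowding is to the cells and feeding is to the fat. Separating them to heighten their interest in others could change how they learn, and make a capable species look indifferent.

The specific warning comes from limited work in C57BL/6J mice, where isolating observers from 24 hours before observation weakens their later fear acquisition. The cause is unknown, and voles may differ. The sensible default is to leave siblings together before and between sessions, parting them only briefly for procedures. Before adopting isolation, compare paired and separated voles, each with and without shocks to watch. A cost could appear as a smaller benefit from watching, or as weaker conditioning in both separated groups.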